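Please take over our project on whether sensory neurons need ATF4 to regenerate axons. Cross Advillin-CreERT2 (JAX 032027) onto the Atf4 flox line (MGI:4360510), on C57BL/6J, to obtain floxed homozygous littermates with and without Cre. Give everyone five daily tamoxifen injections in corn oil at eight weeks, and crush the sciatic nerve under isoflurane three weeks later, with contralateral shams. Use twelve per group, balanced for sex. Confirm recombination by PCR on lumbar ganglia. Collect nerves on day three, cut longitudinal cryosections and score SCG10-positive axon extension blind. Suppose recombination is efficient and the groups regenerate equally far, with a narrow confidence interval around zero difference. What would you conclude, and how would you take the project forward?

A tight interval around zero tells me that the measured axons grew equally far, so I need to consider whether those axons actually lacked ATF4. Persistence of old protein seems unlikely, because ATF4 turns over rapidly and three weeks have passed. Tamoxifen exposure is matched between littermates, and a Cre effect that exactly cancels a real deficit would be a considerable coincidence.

Efficient recombination and SCG10's preference for sensory axons also make masking by spared fibres unlikely. But equal growth has two explanations: ATF4 does not matter, or the groups do not differ in ATF4. What tells me that the controls have it? They carry engineered insertions in both copies of a compact gene, and a loxP site or leftover cassette can disturb splicing or transcription without any Cre. If that happens here, both groups are deficient and would regenerate equally even if ATF4 were important. Recombination PCR would still look correct, and no animal in the design has an untouched gene. Most floxed alleles work, but this negative result rests entirely on this one doing so.

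I would conclude only that adding Cre changes little in this line. Next I would measure ATF4 protein in injured ganglia from Cre-negative homozygotes and true wild types, using injured tissue because the protein is scarce at rest. Normal induction in the floxed controls, with loss after Cre, would support dispensability for early regrowth. If only the wild types induce it properly, I would repeat the experiment with another validated allele.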